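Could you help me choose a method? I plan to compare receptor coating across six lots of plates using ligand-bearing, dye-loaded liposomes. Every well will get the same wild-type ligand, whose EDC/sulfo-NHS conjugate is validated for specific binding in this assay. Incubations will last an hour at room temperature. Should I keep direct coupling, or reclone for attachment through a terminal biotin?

You are reading binding through a protein tied to something large, so it is fair to ask whether the tether interferes. Bulk near a working surface can spoil its contacts. A big tag on the inner tail of the A2A adenosine receptor blunts signalling, probably by getting in its G protein's way.

With liposomes, the trouble comes from assuming that different proteins couple alike. Even variants sharing every lysine can give anything from a strong signal to none, probably because their loading and orientation differ. Comparing them calls for a defined attachment site.

You have just one protein, already shown to work after this very chemistry, and direct coupling is suitable for that. Recloning would add nothing to your comparison. Make one batch by your established protocol and use it across all six lots.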